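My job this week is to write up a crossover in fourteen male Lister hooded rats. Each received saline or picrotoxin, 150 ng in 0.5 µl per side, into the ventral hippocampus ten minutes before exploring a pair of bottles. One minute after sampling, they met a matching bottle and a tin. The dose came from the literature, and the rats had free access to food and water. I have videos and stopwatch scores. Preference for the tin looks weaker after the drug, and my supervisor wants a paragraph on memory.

I must first rescore every video for wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. Although published as subconvulsive, this dose can produce seizure-related signs in most rats, even unstressed ones, within 5–30 minutes. It can also reduce sampling. Comparing preference alone could pass either effect off as forgetting.

Before unblinding, I will fix the exclusions as convulsions or under 5 seconds of exploration in either phase. I will tabulate signs for all fourteen, and compare sampling and line crossings between treatments. Then I will compare (novel − familiar)/(novel + familiar) within rats and see whether the drop tracks milder signs.

Unless the deficit persists without signs or reduced sampling, my paragraph will say "impaired novelty preference" and name both confounds. Only electrophysiology could exclude nonconvulsive seizures.

Reports from other laboratories are mixed, so any repeat needs our own dose pilot, even at 100 ng. I would add counterbalanced muscimol too, because dorsal inactivation can impair one-minute recognition and I cannot assume that the hippocampus is dispensable.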